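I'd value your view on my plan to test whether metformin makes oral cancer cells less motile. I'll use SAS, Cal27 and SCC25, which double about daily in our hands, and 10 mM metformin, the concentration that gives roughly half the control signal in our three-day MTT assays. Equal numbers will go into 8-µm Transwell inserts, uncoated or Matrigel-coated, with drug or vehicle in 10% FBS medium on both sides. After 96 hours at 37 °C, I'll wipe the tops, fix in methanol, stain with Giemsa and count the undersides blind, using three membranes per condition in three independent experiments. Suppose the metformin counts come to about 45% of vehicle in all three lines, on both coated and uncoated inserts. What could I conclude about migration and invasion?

I start from what this kind of chamber was built for: leukocytes crossing a filter within hours, with essentially no division. The underside count measures movement only if cell numbers stay comparable between conditions.

These carcinoma cells break that assumption. Over 96 hours in 10% serum, controls could double up to four times, both before and after crossing. To explain the result, metformin would only need to cost them a little over one doubling. The MTT signal is already halved at three days, so roughly 45% at four days is about what I would expect with motility unchanged. MTT partly reflects metabolism, which metformin alters, so I would confirm that with direct counts.

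I also notice that equal serum on both sides provides no imposed gradient, so this measures random movement. And the identical reduction with Matrigel gives no sign of an additional effect on invasion.

I could therefore conclude only that fewer cells ended up underneath, most likely through reduced growth or survival. Neither reduced migration nor reduced invasion is established. I would repeat over roughly 16 to 24 hours with a serum gradient, block division in both arms if needed, and count viable cells in parallel wells. Tracking individual cells would test motility directly.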